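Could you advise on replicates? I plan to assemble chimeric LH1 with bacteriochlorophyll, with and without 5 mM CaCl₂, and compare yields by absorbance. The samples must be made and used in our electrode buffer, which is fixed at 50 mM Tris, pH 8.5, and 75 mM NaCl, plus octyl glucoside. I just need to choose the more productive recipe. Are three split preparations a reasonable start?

Both recipes share a background ingredient in huge excess, and such ingredients can alter the process they are there to support. The detergent CHAPS, for instance, is probably why one viral protein domain melts unexpectedly early in its storage buffer. With weak LH1 chimeras, an ionic strength near 0.06 M can erase calcium-free assembly, so a claim that calcium is essential needs testing near 0.02 M.

Your salt may well suppress assembly too. However, you are choosing a recipe for a buffer that cannot change, so any suppression belongs in the answer.

Go ahead with three independent preparations in electrode buffer. Split each, add calcium to one half and chill both to 4 °C. Compare LH1 relative to free pigment within each pair, and adopt the recipe that consistently gives more.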